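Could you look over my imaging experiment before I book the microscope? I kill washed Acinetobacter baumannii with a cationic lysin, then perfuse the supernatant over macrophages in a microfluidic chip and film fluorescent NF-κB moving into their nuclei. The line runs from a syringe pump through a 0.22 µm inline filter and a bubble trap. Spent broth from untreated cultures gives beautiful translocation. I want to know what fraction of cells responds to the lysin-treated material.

Take the inline filter out for your main runs. Such membranes can strip all detectable NF-κB activity from lysin supernatant, so your cells could stay quiet because the stimulus never arrived. The suspected cause is aggregation of bacterial debris by the enzyme. Your spent broth contains no lysin, so its success cannot clear the filter.

1. Adjust dose and exposure until killing is complete. For each sample, neutralize the lysin in an aliquot, spread 100 µL on agar and require no growth after a night or longer at 37°C.
2. Using sterile tubing, perfuse resuspended, unfiltered supernatant in medium containing antibiotics your strain is sensitive to. Try whole lysate too if the channels allow, since spinning may also cost activity.
3. In parallel channels, run filtrate from the same tube, buffer and enzyme alone.
4. Score responding cells and viability at several dilutions. If the filtrate activates fewer cells, report the unfiltered fraction as your answer.

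This effect rests on little evidence, from reporter monocytes, so the paired channels are your test of whether it applies on the chip.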